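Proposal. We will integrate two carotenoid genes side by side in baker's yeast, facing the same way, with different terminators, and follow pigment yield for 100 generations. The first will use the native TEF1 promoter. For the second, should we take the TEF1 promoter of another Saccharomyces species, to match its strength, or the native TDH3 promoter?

Review. The first option leaves a gene between two related sequences in DNA that will be copied many times. Such sequences can recombine and remove what separates them, probably needing only short conserved stretches. Here the first pigment gene would go, and falling yield might be blamed on metabolism.

For this yeast pair, that is only a suspicion. In adenoviral vectors, however, tandem human and simian CMV promoters can all but eliminate the intervening gene within three passages, despite only about 61% identity. A diverged homologue is no safe substitute there, and CMV needs an unrelated partner such as EF1α. I would therefore choose TDH3 and keep the different terminators. At the first and last generations, measure the upstream gene against a single-copy locus by quantitative PCR. The ratio should hold steady.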